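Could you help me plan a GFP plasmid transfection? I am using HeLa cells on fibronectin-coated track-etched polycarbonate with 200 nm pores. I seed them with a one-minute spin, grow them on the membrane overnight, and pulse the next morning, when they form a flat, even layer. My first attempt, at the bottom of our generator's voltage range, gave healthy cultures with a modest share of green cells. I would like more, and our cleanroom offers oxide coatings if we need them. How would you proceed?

Keep your membranes and tune the pulses. The surface becomes the prime suspect when suspended cells are spun down and pulsed within minutes. In that situation, INS-1 cells take up very little plasmid on bare, PVP-coated or fibronectin-coated polycarbonate, probably because they have not adhered enough to seal the pores, and a thin alumina layer helps greatly. Your cells have all night to attach and are visibly spread. Fibronectin is an established choice for that schedule, so you can skip the cleanroom.

1. Hold seeding density, plasmid concentration, pulse width and electrode spacing constant.
2. Raise the voltage in small steps across replicate membranes, since you have only tried the lowest setting.
3. Include untreated cells and cells pulsed without DNA.
4. Check immediate uptake with labelled plasmid, then reseed a known number of cells and measure GFP and absolute counts at 48 hours. A viability stain alone overlooks cells that have washed away.

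Choose the setting that leaves the most living green cells. If counts drop only when DNA is present, try less plasmid.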